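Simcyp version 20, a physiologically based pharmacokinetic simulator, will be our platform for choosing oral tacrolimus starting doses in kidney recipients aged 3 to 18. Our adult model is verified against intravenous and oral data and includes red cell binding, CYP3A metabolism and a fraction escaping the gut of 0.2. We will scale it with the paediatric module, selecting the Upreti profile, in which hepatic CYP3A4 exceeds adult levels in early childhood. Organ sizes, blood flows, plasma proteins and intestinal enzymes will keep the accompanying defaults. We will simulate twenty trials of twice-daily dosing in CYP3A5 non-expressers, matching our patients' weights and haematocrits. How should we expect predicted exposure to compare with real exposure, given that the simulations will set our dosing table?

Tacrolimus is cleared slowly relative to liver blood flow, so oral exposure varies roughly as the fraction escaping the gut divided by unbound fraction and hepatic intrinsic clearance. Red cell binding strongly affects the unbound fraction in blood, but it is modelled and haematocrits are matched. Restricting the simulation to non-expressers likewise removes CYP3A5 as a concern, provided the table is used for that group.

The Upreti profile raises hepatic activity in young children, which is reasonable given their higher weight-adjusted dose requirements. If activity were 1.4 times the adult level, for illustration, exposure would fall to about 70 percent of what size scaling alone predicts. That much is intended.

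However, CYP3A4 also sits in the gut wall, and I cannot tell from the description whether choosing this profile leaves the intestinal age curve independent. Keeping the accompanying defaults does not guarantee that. Nor would an independent curve necessarily be the right one. With 80 percent lost in the gut wall, overstating activity there by 40 percent would cut predicted exposure by about a quarter, while understating it would inflate exposure. Both stories are plausible, and adult verification cannot separate them.

What tips the balance is a result from simulation experiments, and the set-up does not reveal it. Version 20 pairs Upreti with no intestinal ontogeny at all, and paediatric oral tacrolimus exposure then tends to come out too high, sometimes about double. A look at the intestinal settings will confirm the pairing. The bias itself has slender support and varies between groups, so you should verify it.

My forecast, held with modest confidence, is overpredicted exposure and therefore underdosing, particularly in your youngest patients. Keep the hepatic profile fixed and run the gut as flat, maturing and following Upreti. Let errors against observed concentrations in paediatric non-expressers, including troughs and plotted against age, decide which version sets the doses.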